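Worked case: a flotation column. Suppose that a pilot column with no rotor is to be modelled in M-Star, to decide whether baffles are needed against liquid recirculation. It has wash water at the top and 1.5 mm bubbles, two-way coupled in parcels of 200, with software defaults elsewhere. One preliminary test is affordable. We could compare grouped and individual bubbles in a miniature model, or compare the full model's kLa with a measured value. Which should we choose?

Begin by asking what causes the motion of interest, and whether that cause has been coarsened. When many force-producing elements are replaced by a few, their total force survives only if the weighting preserves it. A useful test must be sensitive to the loss.

Recirculation here comes from bubble buoyancy. With the square-root weighting that M-Star has used by default, 200 bubbles push like fourteen. In a pilot airlift, parcels of only 50 halve velocity, yet extra gas retention leaves kLa almost unaltered. The size of the effect in flotation is uncertain, but we should suspect an artificially calm column, and a mistaken decision to omit baffles. Matching kLa would not exclude it.

Choose the miniature comparison. Inspect the third-law coupling exponent, set it to 1, and compare time-averaged liquid velocity and holdup with individual tracking. They should agree closely, and if they do not, reduce the parcel size. On returning to the full column, check for surface instability and gas fractions above one, which full coupling can produce in large vessels. If these force a lower exponent, run several parcel sizes to estimate how much recirculation is still missing.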